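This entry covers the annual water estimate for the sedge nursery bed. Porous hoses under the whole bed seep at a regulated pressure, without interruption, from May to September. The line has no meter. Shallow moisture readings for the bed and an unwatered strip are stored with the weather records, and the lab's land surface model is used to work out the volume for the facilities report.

1. Apply candidate amounts at a constant rate, because the hoses never stop. Timing causes bias when real watering is pulsed, which can leave modeled soil wetter than equal steady input. With 0.01 cm³/cm³ shifting estimates by 20% or more, morning pulses modeled as steady can add half to a total despite high correlation. This bed has no pulses.
2. Compare the model with the unwatered strip, because offsets masquerade as water. Do not rescale the bed's readings to unwatered conditions, which removes the signal.
3. Draw about 100 amounts, balanced around the likely value, per 16–24 day window. Top-heavy ranges inflate estimates, and short windows overemphasize initial moisture.
4. Weight runs by exp(−Σ(observed − simulated)²/(2σ²)), with σ the reading error standard deviation, so close fits count most. Normalize, subtract rain from the weighted mean input, and resample states for the next window.
5. Confirm that you can recover a known simulated total, because performance varies between labs and delivery systems. Then report the sum of the windows.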